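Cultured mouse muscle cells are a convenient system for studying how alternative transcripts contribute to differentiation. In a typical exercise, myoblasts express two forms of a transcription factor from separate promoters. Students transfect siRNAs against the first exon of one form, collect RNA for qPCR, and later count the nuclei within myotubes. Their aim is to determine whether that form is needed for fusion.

The customary check measures only the targeted transcript and takes the other to remain at 100%. Separate promoters do not guarantee this. The untargeted form often increases with some siRNAs and decreases with others, repeatably, though usually by less than the target. The expected outcome is a skewed mixture.

To characterize it, use four individual siRNAs per form where possible, an all-isoform pool, and a non-targeting control transfected twice independently. Assay each form and a common region for every treatment in three independent experiments. Convert to relative levels with 2^(−ΔΔCt), and tabulate target T, sibling S and T/S. The common region should approximate fT + (1 − f)S, with f the target's starting share.

A sibling shift is credible when it repeats beyond control scatter. Retain the reagent if the target drops and drops further than its sibling, but read equal drops as whole-gene knockdown. A fusion defect implicates the target most strongly when it accompanies both high and low S and differs from the sibling's knockdown phenotype.

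The underlying evidence comes mainly from a few genes in epithelial cells, so establish directions and sizes in a myoblast pilot.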